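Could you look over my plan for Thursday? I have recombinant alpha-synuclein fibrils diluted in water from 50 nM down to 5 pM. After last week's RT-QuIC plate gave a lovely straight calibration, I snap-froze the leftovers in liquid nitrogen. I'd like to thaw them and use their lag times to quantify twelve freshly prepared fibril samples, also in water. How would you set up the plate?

Make new standards on Thursday from a single-use aliquot of concentrate. Fibrils frozen after dilution in water can seed markedly faster after just one thaw, so your leftovers could make the twelve samples read low. Weak dilutions shift most, which rules out a single time correction.

Run fresh standards, samples and unseeded controls in replicate. Fit lag = a − b × log10(concentration) over the straight range, and read your samples from that line. Evidence for the freezing effect is limited, so put the leftovers in spare wells to see your own shift.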